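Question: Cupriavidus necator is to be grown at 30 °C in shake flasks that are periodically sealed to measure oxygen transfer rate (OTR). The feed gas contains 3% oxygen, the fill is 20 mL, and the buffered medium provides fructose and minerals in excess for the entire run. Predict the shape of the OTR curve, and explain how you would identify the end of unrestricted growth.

Model answer: Nutrient exhaustion is the obvious concern, but the medium provides an excess throughout. More relevant is that uptake comes from a scanty store whose concentration also sets the rate of resupply. As consumption grows, such a store runs lower and delivery loses force.

Here the store is headspace oxygen, of which any given uptake removes seven times the fraction it would in air. Such depletion probably helps explain why methanotrophs on similarly lean gas slow long before levelling off. If this organism behaves likewise, using the plateau would overstate the duration of unrestricted growth.

I would therefore predict an exponential rise, then a shoulder lasting perhaps hours in place of air's sharp corner, approaching a ceiling near the transfer coefficient times the oxygen saturation concentration for this gas. For this species, that remains a suspicion. I would test it against an air-fed flask, inspect the raw oxygen trace for dips and drift, and place the end of unrestricted growth where ln(OTR) stops being linear in time.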